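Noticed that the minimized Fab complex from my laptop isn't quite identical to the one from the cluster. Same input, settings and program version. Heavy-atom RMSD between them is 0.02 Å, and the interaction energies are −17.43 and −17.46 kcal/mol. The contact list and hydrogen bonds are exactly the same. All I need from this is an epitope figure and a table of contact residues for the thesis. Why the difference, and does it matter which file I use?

Either file is fine. The difference is almost certainly floating-point rounding. Different processors, math libraries and thread counts perform the arithmetic in slightly different orders, and over many minimization steps those tiny discrepancies lead the runs to stop at slightly different points in the same minimum. This is normal even with identical inputs and program versions.

An RMSD of 0.02 Å is well below the coordinate uncertainty of a typical crystal structure, and 0.03 kcal/mol is far smaller than the error of the energy function. Your contacts and hydrogen bonds are identical, so the figure and table will be the same, and there is nothing to rerun.

Pick the file whose log you have to hand, use it for both, and archive it with the input and settings. In the methods, give the program version, force field and contact criteria, such as a 4 Å heavy-atom cutoff if that is what you used. Before making the table, check that the residue numbers match the rest of your thesis, since some programs renumber chains or drop antibody insertion codes.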